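When NIH-3T3 fibroblasts are encapsulated in gelatine methacryloyl (GelMA) with N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, curing cold keeps more of them alive. With 4% DMA, the usual room-temperature cure roughly halves day-two viability compared with curing at 4 °C.

DMA itself kills these cells, and most remains unreacted after a short cure sets the gel. It does less harm in the cold, possibly because uptake slows. Cold may also limit radical damage during illumination.

Keep DMA low. Dropping from 4% to 1% raises survival after a room-temperature cure from about a third to half. One workable recipe uses 4% GelMA with 2% DMA.

Chill the moulds and wash medium beforehand, and cure promptly after adding cells. Even on ice, half an hour in ink containing 4% DMA before a room-temperature cure nearly halves survival.

Cure at 4 °C for about ten minutes at 625 nm. Cold slows curing and also sets GelMA physically, so confirm that a cell-free gel survives an hour at 37 °C.

One way to wash is with 3 mL of medium per 50 µL gel for ten minutes at 4 °C, before warming in fresh medium. Washing cold is a cheap precaution, although its separate benefit and how much DMA it removes are not established.

Count live cells on days one and seven, because immediate staining misses delayed death. With 2% DMA and cold processing, expect viability to dip to about two-thirds on day one and recover within a week.

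With 4% GelMA and 4% DMA, this chemistry reaches similar final stiffness cold or at room temperature, but chilling before curing stiffens 7–15% GelMA with other initiators. Keep chilling time consistent, and measure stiffness in both cold-cured gels and room-temperature controls.

Room-temperature curing and warm washing remain right for cell-free gels, including those seeded after thorough washing, unless they must match cold-cured samples mechanically.

For other cells, other chemistries or thick constructs, split one batch three ways with matched timing: cold cure with cold wash, cold cure with warm wash, and the usual routine. Compare viability on day one or two, and keep whichever cold steps help. For these fibroblasts in GelMA with DMA, keep the monomer low, work promptly and cure at 4 °C.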